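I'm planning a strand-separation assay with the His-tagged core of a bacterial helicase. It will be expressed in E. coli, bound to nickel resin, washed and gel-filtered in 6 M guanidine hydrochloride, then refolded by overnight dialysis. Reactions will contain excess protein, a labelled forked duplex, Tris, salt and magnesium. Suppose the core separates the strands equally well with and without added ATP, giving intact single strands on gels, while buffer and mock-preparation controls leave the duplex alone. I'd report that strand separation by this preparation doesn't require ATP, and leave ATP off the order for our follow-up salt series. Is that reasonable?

The claim would fail if the reactions without added ATP contained some anyway, so I'd start with what the protein could bring along. A natively purified helicase can carry bound nucleotide, which matters when protein is in excess, and a mock preparation wouldn't reproduce that. Yours, though, is washed and gel-filtered in 6 M guanidine. Unfolding should release the nucleotide, and those steps should separate it from the protein before refolding. Could the preparation make ATP during the assay? A contaminating adenylate kinase would need ADP, and your mixture supplies no such precursor.

Next I'd consider whether it is doing something to the DNA that only resembles separation. Nuclease or label removal fits poorly with intact labelled single strands. Residual guanidine, buffer effects and spontaneous melting are covered by the duplex surviving in your controls, and the mock also argues against a host protein being responsible.

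Excess core could certainly bind the fork's arms and trap strands as the duplex frays, with no motor activity at all. That would still be strand separation without ATP, and your wording claims only that, for this preparation. It doesn't assert catalytic unwinding or say how the full-length helicase behaves. Likewise, equal endpoints could hide a difference in rate, but they would still show that ATP isn't required.

Higher salt may stabilise the duplex and weaken protein binding, so the activity could fall across your series. That is a result the series can measure without ATP. Whether ATP would rescue it is a separate question from the one you're following up.

So yes, given those results, I'm confident the conclusion is reasonable. Report it as worded and go ahead with the salt series without ordering ATP.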